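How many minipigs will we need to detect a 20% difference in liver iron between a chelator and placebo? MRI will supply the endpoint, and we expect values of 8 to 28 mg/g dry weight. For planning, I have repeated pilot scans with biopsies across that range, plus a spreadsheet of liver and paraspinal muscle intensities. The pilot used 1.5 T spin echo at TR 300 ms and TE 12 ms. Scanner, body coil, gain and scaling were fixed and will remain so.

Your group size depends on the scatter of the iron estimate, so settle the calibration first. The conventional liver/muscle ratio could cost you extra animals. With fixed settings it has little to correct, and at this TR and iron level the muscle can add appreciable noise.

Regress ln(biopsy iron) on plain mean liver signal, S, allowing for repeated visits with a random pig effect. Your endpoint is then estimated log iron, a + b × S. Build a ratio version as well, and compare prediction errors with entire pigs withheld. Prefer the ratio only if it wins. The size of its penalty is poorly established, so rely on your pilot for numbers.

Next, estimate σ, the standard deviation of that endpoint among similarly treated pigs, including both biological and measurement variation. For 80% power at a two-sided 5% level, you need roughly n = 16σ²/δ² per group. A 20% reduction gives δ = |ln(0.8)| = 0.223. Add a margin for small samples and losses, and run phantom checks throughout, because drift could resemble a change in iron.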